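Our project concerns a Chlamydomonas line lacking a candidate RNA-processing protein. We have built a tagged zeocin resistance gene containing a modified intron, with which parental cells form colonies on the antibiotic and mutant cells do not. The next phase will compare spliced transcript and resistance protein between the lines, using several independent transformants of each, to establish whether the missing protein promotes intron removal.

**Rationale.** Survival may require only traces of resistance protein. Carrying the selection construct straight into gels could leave both lines near background and hide a real defect.

**Calibration.** We will first measure parental output. Unless it is clearly detectable, we will build introns graded from efficient to weak and assay each in both lines by selection, RT–PCR and immunoblot. Spacings that work in fission yeast may not transfer to algae, so measured output will define strength. Transformants will be recovered with a separate marker and harvested without zeocin.

**Reporter choice.** Colony assays will retain a weak intron. Molecular comparisons will use an intermediate intron giving abundant parental product and a distinct reduction in the mutant, whether or not both lines resist zeocin with it. Independent transformants will be compared because insertion site affects expression.

**Decision rule.** The efficient intron will control for detection, and unspliced RNA will confirm transcription. If both controls work but spliced product is absent from both lines, we will strengthen the reporter before judging the protein's role. The report will include the complete series.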